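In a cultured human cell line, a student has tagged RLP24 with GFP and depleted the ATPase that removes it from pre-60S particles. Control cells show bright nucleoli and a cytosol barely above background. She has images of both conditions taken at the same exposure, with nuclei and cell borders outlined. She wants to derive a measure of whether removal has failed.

Background-corrected cytosolic fluorescence is F + B, the free and bound pools. Retention raises B, but a large starting signal allows losses to mask that gain. This matters in Arabidopsis, where strongly cytosolic RPL24C-YFP dims during a block and normally nucleolar YFP-NOG1-1 is the better reporter.

Here, control cytosol is barely above background, so F + B starts near zero and has almost nothing to lose. Tagged RLP24 is therefore suitable. She should calculate mean cytosolic intensity minus background, score the increase over controls as usual, and confirm retention in cytosolic 60S fractions.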